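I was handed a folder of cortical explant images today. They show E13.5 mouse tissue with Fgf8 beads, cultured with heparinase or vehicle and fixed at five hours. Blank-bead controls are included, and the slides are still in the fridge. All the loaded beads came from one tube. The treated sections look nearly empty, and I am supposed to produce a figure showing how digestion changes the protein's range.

One tube only tells me that the beads started alike. Digested tissue could have depleted them, in which case those empty sections might once have held plenty of Fgf8.

So I'll look at the beads first, measuring a narrow strip just inside each perimeter and subtracting the blank-bead value. If the strips are saturated, I'll reimage every group at one shorter exposure.

If the beads agree, I can compare area and slope from background-subtracted 10 µm rings out to about 200 µm, all on a common scale. If the treated beads are dimmer, could I just divide by their brightness? No, the tissue reflects hours of earlier output that the last reading doesn't capture. My legend would have to say that source and tissue effects cannot be separated.

To answer the range question, I would then need new explants fixed side by side, perhaps at one, two and four hours, and I'd use the times when the beads still match. I also couldn't say why they dimmed, since faster release and poorer stability would both fit.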